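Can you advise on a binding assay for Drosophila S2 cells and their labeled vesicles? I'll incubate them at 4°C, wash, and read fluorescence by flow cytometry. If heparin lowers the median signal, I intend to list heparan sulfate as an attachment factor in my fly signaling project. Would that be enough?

No, because blocking and removal can disagree. With uninfected human Hs27 fibroblasts and their vesicles, cold attachment rises about 2- to 2.5-fold after heparan sulfate digestion on either side, though heparin binds the preparations and partly blocks attachment. The effect isn't established in flies, and results vary by lab, so check it directly. Give mock-treated and heparinase-treated S2 cells equal vesicle doses at 4°C. Use one detector setting that keeps several-fold shifts up or down on scale. List heparan sulfate as an attachment factor if confirmed digestion consistently lowers binding.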